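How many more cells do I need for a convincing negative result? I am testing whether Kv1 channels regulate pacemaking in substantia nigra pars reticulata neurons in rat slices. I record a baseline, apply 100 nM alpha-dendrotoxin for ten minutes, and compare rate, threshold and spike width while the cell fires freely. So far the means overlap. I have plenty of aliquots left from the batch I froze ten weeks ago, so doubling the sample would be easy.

Find out whether that batch still works before adding cells. Dendrotoxin may lose potency within weeks despite correct preparation and freezing. If yours has, a larger sample will just give you a more precise underestimate.

1. Write down the stock's age at every recording. For future work, plan to finish within about four weeks and fix exclusion rules in advance. That window comes from one laboratory looking back over its work, so older stock is not necessarily inactive.
2. Run a positive control, which is the most important step. Send your batch through your own perfusion system onto a known responder. Purkinje cells should show increased spontaneous inhibitory currents, provided you leave inhibition unblocked.
3. Graph your existing effects against aliquot age. Shrinking effects point to potency loss, but a flat graph says little if all the aliquots were old.
4. If the leftovers work, they support your earlier recordings. If they fail, you cannot know when they stopped working, so start again with fresh toxin and verify it too.

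Your protocol could also miss a real effect. As a guide, block in cerebellar nuclear neurons lowers threshold by around 1.5 to 4 mV and speeds firing by around 15 to 20 percent.

5. In your nigral recordings, block fast synaptic transmission, since the toxin also changes transmitter release.
6. Measure rate with no injected current, then add steady current to bring interspike voltage back to baseline before comparing spikes. Otherwise, depolarization can inactivate sodium channels and offset the threshold decrease.
7. Align at least 50 spikes per condition by their peaks, average them, and take threshold where dV/dt reaches 10 V/s.
8. Give one-second steps of increasing size and find the maximum sustained rate in the final 200 ms. It can drop even when pacemaking accelerates.
9. Look at each cell, because opposite changes in width or interspike voltage can average away.

Claim a minor role in somatic firing only with proven toxin and confidence intervals that rule out meaningful changes. Failing that, give the measurements and stock ages and label the finding inconclusive.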